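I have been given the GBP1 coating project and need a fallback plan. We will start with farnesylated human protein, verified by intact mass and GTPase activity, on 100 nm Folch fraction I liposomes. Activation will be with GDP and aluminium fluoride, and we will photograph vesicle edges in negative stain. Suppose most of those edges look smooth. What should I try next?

Dead or unmodified protein is the obvious thought, but the activity and mass checks answer it. My next instinct would be to strengthen the attraction with more acidic lipid. Yet we will be inspecting only the intended destination, and assuming that whatever is missing remains free to bind. A molecule that can pack its hydrophobic parts against other copies of itself may already have finished assembling somewhere else.

For GBP1, that would mean farnesyl groups enclosed in discs and short stacks, lying in the spaces we weren't planning to photograph. This can be the main outcome with Folch, and neither 10% phosphatidylserine nor 10% PI(4,5)P2 rescues it. I could waste weeks adjusting charge, then blame activation that had worked all along. Other laboratories have had mixed results, so I should establish whether it happens in ours.

First I'll go back over the same grids, looking between vesicles for hubbed discs roughly 59 nm wide and short striped tubes, and compare them with a reaction lacking liposomes. Then I'll change to brain polar lipid extract, and try Folch with 25% cholesterol beside it. Both can support binding, though why cholesterol helps is unproven. I'll hold protein at 10 µM and lipid at 0.5 mg/ml, with plain Folch for reference. Because polymers sediment too, I'll judge binding by FRET between labelled GBP1 and 0.5% rhodamine-PE, and adopt a mixture only when activation raises the signal and the vesicles acquire a fringe.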